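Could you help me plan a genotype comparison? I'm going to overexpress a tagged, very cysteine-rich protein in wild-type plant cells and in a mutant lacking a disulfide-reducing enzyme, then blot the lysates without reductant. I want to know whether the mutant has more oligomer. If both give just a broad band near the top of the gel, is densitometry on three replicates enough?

No. With everything in oligomers, both genotypes score 100%, and a real difference can go unseen. How widely this affects cysteine-rich proteins is unknown, so run a pilot on yours.

1. Lyse half of each sample with N-ethylmaleimide (NEM) to block free thiols, and half without. Leave out glutathione and other reductants. Remove excess NEM afterward, as it consumes β-mercaptoethanol (β-ME).
2. Treat aliquots with 0 or 4% final β-ME at identical protein concentration, time and temperature. Don't count on oligomers surviving boiling.
3. Run 10% SDS-PAGE with the untreated lanes set apart, since β-ME diffuses, and transfer everything, including the wells.
4. Keep NEM if it increases monomer. If blocked, untreated lanes show mixtures, compare those.
5. Otherwise, find one dose that leaves both monomer and oligomer visible. Stay at 4% if it does, go down for monomer alone, and go up for oligomer alone. Suspect aggregation if nothing shifts.

Then run three independent preparations with matched expression and loading. Calculate oligomer/(monomer + dimer + oligomer), and report it as the share left under your chosen treatment.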